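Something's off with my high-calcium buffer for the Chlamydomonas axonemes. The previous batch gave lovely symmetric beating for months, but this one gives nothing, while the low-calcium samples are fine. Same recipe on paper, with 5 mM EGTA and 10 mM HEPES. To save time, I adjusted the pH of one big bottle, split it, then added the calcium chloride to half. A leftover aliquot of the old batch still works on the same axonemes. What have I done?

You've almost certainly acidified it. EGTA releases about two protons for each calcium ion it binds, so saturating 5 mM EGTA produces nearly 10 mM acid. That overwhelms 10 mM HEPES, only about half of which or less is available to take up protons at the usual pH. The buffer could easily have fallen to pH 5 or below, where axonemes won't beat. The low-calcium half escaped because nothing was added after you adjusted it, and the working old aliquot clears the axonemes.

Put a pH electrode in the new buffer to confirm, and compare it with the old aliquot, using a drop on pH paper if there's little left. If it's acidic, bring it back to your recipe's pH with 1 M KOH, or whichever base you normally use. Expect to need roughly 1 ml per 100 ml, and go slowly towards the end. Calcium binding by EGTA depends strongly on pH, so correcting the pH also restores the intended free calcium. If ATP or DTT was already in the bottle and it has been standing for a while, remaking it is the safer choice. Either way, test it beside the old aliquot before using that up.

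If the pH turns out to be right, suspect the calcium addition, since a large excess can stop beating too. Check the stock concentration, the volume added and which hydrate you weighed, then remake it from a fresh stock or a commercial 1 M solution.

You can still save time with one big bottle. Just split it slightly below final volume, add the calcium, and then adjust the pH of each half separately before topping up. It's worth writing that order on the recipe, since the ingredient list looks identical both ways.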